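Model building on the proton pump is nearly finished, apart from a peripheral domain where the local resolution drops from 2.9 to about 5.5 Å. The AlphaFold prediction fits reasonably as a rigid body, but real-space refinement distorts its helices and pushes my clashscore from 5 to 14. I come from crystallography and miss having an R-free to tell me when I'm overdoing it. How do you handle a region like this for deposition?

I'd deposit that domain as a rigid-body fit and say so. At 5.5 Å the map can place helices but cannot define side chains or register, so the distortion and rising clashscore already tell you that refinement has too much freedom.

Go back to the model with a clashscore of 5. Trim the prediction where pLDDT is below about 70, then dock it into an unsharpened or locally filtered map, since sharpening suited to the core mostly amplifies noise here. Split it only if the density and predicted aligned error suggest a hinge. Hold the domain fixed while refining the core and linkers, then refine grouped B factors, making sure the pLDDT values have been converted first. They should come out high. If it really needs to flex, use ISOLDE or Phenix with tight reference-model and secondary-structure restraints and a lower map weight.

The nearest thing to R-free is half-map cross-validation. Shake the coordinates by about 0.3 to 0.5 Å, refine against one half map, and compare the model-map FSC against each half. A working curve well above the free one indicates overfitting. Repeat the comparison with a soft mask around the domain, or the core will hide the problem. Accept extra flexibility only if the free curve improves and the geometry holds.

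For deposition, I'd truncate the domain's side chains at Cβ while keeping the true residue names and numbering. Keeping the predicted side chains with high B factors is also accepted, though users are more likely to overinterpret them. Include both half maps, the mask and the filtered map, state which residues were docked, and report their map correlation separately. If the orientation is ambiguous, omit the domain from the coordinates and show the docking in a figure.

If you haven't already, try focused 3D classification without alignment before finalising, followed by local refinement if the domain is large enough. A better-ordered subset can sometimes make such a region buildable.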